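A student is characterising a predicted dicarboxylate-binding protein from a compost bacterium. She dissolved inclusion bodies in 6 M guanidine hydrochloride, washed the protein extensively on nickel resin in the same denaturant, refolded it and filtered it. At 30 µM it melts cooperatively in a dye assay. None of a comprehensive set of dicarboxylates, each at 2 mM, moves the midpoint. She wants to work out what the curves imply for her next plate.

Widen the screen to other compound classes, using the present preparation. This follows from how a shift arises.

A ligand that binds only the folded state adds RT ln(1 + [L]/KD) to the unfolding free energy, where [L] is its free concentration. A good ligand at 2 mM should therefore raise the melting temperature of empty protein.

Natively purified binding proteins need more caution, because they can retain host metabolites. Only a fraction of roughly KD/(KD + [empty protein]) is free to leave, so tight ligands persist. Such samples can screen flat despite the equilibrium prediction, and need about four dialyses before the panel is repeated.

Her protein, however, was washed while unfolded. With no binding site to hold them, metabolites flowed away, so further stripping has nothing to remove.

She should screen new classes at 1–2 mM with 20–40 µM protein, and take shifts of about 2 °C or more to titration calorimetry. The cooperative melt supports folding, although a faulty site remains possible if every class fails.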